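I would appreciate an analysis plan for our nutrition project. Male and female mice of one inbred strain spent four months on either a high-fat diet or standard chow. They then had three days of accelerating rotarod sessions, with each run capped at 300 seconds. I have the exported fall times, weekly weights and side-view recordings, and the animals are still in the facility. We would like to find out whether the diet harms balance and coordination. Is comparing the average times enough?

Go back to the recordings first. A mouse that can no longer keep up may hug the rod and revolve with it, adding seconds to its score. Heavier mice may do this less well, so they could fall earlier despite keeping pace just as long. Cutting every run at the first revolution would throw away any real diet effect on holding on. You need both times from each run.

1. Find the moment each mouse finishes its first full revolution while clinging.
2. Keep watching until it drops or reaches 300 seconds, and tally all such revolutions. Flag runs with none and runs that hit the cap.
3. Take walking time as the time to that first revolution, or the whole run if there was none. Remaining time is total minus walking time, including any stepping that resumes.
4. Model total time, walking time, remaining time and the tally by diet and sex, with runs repeated within mouse. If remaining time is often zero, get confidence intervals by resampling whole mice with all their runs.
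5. Locate the gap, which is the step that decides your conclusion. The diet differences in mean walking and remaining time add up to the total difference. Reduced walking supports a coordination problem. Comparable walking followed by fewer revolutions and earlier drops suggests that the mice are less able or less willing to hold on.
6. Before describing walking as preserved, confirm that its interval excludes a deficit you would care about. Examine the weights, and run a grip or wire-hang test before attributing anything to weakness.
7. Assess learning separately, from improvement over successive runs.

Add a faster ramp if many runs hit the cap. There is little evidence on how often group differences arise mainly from clinging, so let your footage settle it for these mice. If revolutions hardly ever occur, the exported times are sufficient.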